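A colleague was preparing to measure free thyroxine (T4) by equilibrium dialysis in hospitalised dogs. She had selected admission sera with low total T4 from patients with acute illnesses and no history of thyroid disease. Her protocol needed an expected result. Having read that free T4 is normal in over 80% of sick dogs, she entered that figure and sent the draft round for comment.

Illness often lowers total T4 in dogs with healthy thyroids, and it can lower free T4 too. Dogs whose total T4 stays normal almost always have normal free T4, so counting them inflates the figure she borrowed. Her selection excludes those dogs.

She should ask her laboratory for its results in sick euthyroid dogs with low total T4, matching the kit, reference interval and illness severity. If it has only pooled figures, she can estimate the normal proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.

Failing that, the protocol should predict anywhere from about 40% to nearly all. The evidence is limited and laboratories disagree for unexplained reasons, so she should pilot some sera, keeping to one laboratory and one thaw.

Finally, low results during illness do not establish hypothyroidism. She should confirm thyroid status after recovery, two to four weeks after discharge.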